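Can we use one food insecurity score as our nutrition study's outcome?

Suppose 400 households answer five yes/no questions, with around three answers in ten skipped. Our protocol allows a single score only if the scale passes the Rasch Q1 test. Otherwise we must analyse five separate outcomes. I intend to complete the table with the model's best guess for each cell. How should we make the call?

Best answer: Drop the best guesses first. With 30% missing, they make Q1 fail a valid scale most of the time, even when skipping is pure chance, so you would probably split your outcome needlessly.

Fit the answers actually given, using marginal maximum likelihood, and report those difficulties. If your test needs filled cells, generate a uniform random number between 0 and 1 for each, entering "yes" when it falls below 1/(1 + exp(difficulty − household level)). Both routes keep false rejection much nearer 5%. Choose your outcome using Q1 from one of them.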